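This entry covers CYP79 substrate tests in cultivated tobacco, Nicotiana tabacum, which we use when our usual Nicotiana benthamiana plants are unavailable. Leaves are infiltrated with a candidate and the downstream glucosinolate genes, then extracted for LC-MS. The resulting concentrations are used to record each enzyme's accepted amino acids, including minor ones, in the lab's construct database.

1. Include a no-CYP79 treatment and an active CYP79 that does not use the amino acid of interest, with matching downstream genes and strain doses. In N. benthamiana, an active enzyme can extinguish host background. That evidence is limited, so compare these controls to learn whether tobacco behaves likewise.

2. Enter concentrations without subtraction, next to both controls and the detection limits. Removing a background that has already disappeared deletes real activity. Do not subtract the active control either, because weak candidates may suppress less.

3. Record the enzyme's contribution as max(0, M − B) to M, using candidate mean M and no-CYP79 mean B. These limits cover full persistence through complete loss of background, but exclude sampling error and increased host production.

4. Mark a significant excess over B as "supported" and a tie as "unresolved", because a tie could be all enzyme or all host. Follow up ties by assaying microsomal oxime formation with that single amino acid.

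5. Test both core pathways, and chain elongation separately, before excluding substrates. Partner genes shape the profile, so record them and the host with every entry.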